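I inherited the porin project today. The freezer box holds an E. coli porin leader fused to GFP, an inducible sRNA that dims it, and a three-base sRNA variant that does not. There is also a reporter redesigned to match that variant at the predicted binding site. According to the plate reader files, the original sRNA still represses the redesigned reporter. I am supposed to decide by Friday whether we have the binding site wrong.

I can't discard the site yet. Those same sRNA bases might also pair elsewhere on this message, which could keep wild-type repression going. I'll hide the known site and search the entire leader and first codons for complements to the dozen bases around the mutation, keeping weak and wobble matches.

If I find one, I need reporters compensated at the old site, the new site and both. I'll test both sRNAs against each reporter's own empty-vector control. A double reporter that escapes the original sRNA and responds to the variant would support direct pairing.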